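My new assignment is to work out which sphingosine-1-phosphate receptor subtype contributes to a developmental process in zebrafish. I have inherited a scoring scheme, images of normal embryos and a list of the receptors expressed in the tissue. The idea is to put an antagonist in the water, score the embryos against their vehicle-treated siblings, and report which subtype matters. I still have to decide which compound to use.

I need evidence of what each compound blocks in fish, because its mammalian label may point elsewhere. My provisional expectations are that TY52156 (100 µM) targets S1pr1 despite its S1PR3 billing, VPC23019 (50 µM) blocks broadly, and JTE013 (50 µM) won't reverse S1pr2 overexpression.

To check, I'll give separate groups of one-cell embryos each receptor's mRNA, then cross every group with every drug and vehicle between 5.5 and 24 hours post fertilization. After comparing the affected fractions, I'll pick the compound and concentration that correct my receptor's phenotype and no other.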